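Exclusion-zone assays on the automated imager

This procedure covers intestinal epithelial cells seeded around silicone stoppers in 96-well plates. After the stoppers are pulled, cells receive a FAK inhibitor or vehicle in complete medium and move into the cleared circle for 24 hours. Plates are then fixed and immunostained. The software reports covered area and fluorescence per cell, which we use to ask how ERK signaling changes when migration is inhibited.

1. Fix a duplicate plate at one hour, and include vehicle on both plates. Either time alone can conceal a reversal.
2. Set exposures with room for signals well above control. In Caco-2 cells, PF-573228 can increase phospho-ERK within an hour and roughly double it by 24 hours while reducing FAK phosphorylation and movement.
3. Establish the direction for each line and dose. Published responses are mixed, with decreases or no change in other systems.
4. Stain for FAK-pY397, phospho-ERK and both total proteins under every treatment. Judge inhibition by pY397, because bright ERK staining can accompany successful inhibition.
5. Report (treated phospho/total) ÷ (same-plate vehicle phospho/total), with two-sided tests and replication based on a pilot. Suppression, buffering and overshoot are all possible.
6. If the sign changes, fix plates at intermediate times and compare area gained over those intervals, since suppression may be brief.
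7. Follow up increases with a titration and an unrelated inhibitor or knockdown. Feedback is an unproven cause, and off-target activity needs checking.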